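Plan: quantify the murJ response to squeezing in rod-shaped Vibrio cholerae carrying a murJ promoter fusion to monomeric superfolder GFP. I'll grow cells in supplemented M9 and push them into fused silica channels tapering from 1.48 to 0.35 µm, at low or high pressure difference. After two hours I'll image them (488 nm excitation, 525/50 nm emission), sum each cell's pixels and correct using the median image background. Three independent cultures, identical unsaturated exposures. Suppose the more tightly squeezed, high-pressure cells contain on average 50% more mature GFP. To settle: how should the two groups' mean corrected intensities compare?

Let's start with what we are adding up. Each mature GFP molecule contributes light, so with identical, unsaturated exposures, a cell's summed signal follows the amount it contains. Squeezing changes how that light is spread over pixels, but if we sum the whole cell, reshaping alone leaves the total essentially unchanged. Maturation is already accounted for, since our 50% refers to mature protein.

Could the narrower channel change how much light we collect? Silica and medium have different refractive indices, and a deformed cell may sit a little differently in the focal plane. To erase the difference, though, we would have to lose a third of the light specifically from the squeezed cells. With transparent walls, a modest index mismatch and cells roughly a micron thick, we would expect a much smaller effect, provided our outlines include the blurred edges.

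Then we have the background. The image median may mostly represent solid silica, whereas our cells sit in medium, and any mismatch gets multiplied by the number of pixels in the cell. But fused silica fluoresces very little, and so does such a thin layer of M9 with ordinary supplements. The leftover background, including the cells' own autofluorescence, would have to equal the low-pressure GFP signal to pull 1.5 down to 1.25. That is unlikely with a clearly detectable reporter.

So we should expect the high-pressure cells to have a mean corrected intensity about 1.5 times that of the low-pressure cells, or about 50% higher, subtracting the median background from each pixel in the sum.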